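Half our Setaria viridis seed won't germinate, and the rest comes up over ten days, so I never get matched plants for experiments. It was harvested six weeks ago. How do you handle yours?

Your seed is most likely still dormant, which is normal for Setaria viridis six weeks after harvest. It usually germinates much more evenly after three to four months stored dry at room temperature, although accessions differ. Keep the bulk in paper envelopes somewhere dry, and hold off refrigerating it, because cold slows after-ripening.

For plants now, I would soak seed for 24 hours at about 29 °C in roughly 3 mM gibberellic acid (GA3, about 1 mg per mL) with 30 mM potassium nitrate, then rinse well. An overnight to 24 hour soak in 5% food grade liquid smoke is a good alternative, particularly if you study growth or hormones and want to avoid gibberellin. For stubborn or precious seed, gently rub off the husks with fine sandpaper, taking care not to damage the embryo. Dehusked seed moulds easily, so give it a few minutes in 10% household bleach and several water rinses.

Sow about 5 mm deep in moist compost at around 28 °C by day and 22 °C at night, and cover the tray until emergence. For closely matched plants, germinate two to three times what you need on damp filter paper and transplant only seedlings whose roots appear on the same day. Cull again at the three leaf stage, and sample by leaf stage instead of days from sowing.

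Before committing the batch, compare water, gibberellin with nitrate, and smoke on 30 to 50 seeds each, scoring daily for a week. If all do poorly, cut some open. Pale, empty or shrivelled seeds suggest an early harvest, so select dark, plump ones. Firm, filled seeds are probably still dormant, and two to three weeks moist at 4 °C is worth trying. Failing that, borrow an older lot of the same accession.

In future, bulk seed about six months ahead and use one lot and one pretreatment throughout each experiment.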